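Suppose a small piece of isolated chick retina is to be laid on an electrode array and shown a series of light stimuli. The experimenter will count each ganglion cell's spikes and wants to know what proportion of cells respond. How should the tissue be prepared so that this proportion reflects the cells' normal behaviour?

Begin with what silence means. A cell can fail to respond because the stimulus does not drive it, or because the tissue is suppressed.

In bird retina, minor mechanical injury triggers spreading depression, which travels a few millimetres per minute. Dividing a width of 3 mm by a speed of, say, 3 mm per minute gives a crossing time of one minute. One bad spot on the edge can therefore suppress every recorded cell, and placing the electrodes centrally offers no protection.

The preparation must then limit starting points. Experience with chick tissue is that corners tend to start waves, perhaps through their shape or perhaps through injury from cutting and handling. The assumed step is that removing corners removes some of the risk. Rounding is workable, but its separate benefit has not been shown.

This leads to the procedure. Cut a fold-free piece 2–3 mm across, round every corner, transfer it gently by spoon, and trim off forceps damage. Watch for a moving milky front, and calculate the responsive proportion only after confirming stable flash responses.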